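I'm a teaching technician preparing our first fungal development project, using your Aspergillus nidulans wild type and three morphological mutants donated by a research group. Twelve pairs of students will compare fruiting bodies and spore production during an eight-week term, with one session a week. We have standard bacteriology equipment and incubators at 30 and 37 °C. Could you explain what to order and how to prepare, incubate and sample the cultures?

I'd grow everything at 37 °C, using unsealed plates for conidia and sealed, dark plates for fruiting. First ask the donors for genotypes, supplements, temperature sensitivities and GM status. Request their parent strain too, since the common veA1 background reduces fruiting.

1. Order about 400 Petri dishes, ingredients for 10 litres of Aspergillus glucose minimal agar (including trace elements and supplements), Tween 80, haemocytometers, cork borers and needles. Borrow dissecting and compound microscopes.

2. Trial all four strains a month ahead. If a mutant makes only tiny, empty fruiting bodies when taped, try it on deep agar (40 to 45 ml per 9 cm dish) left unsealed and check the colony edge, since the occasional strain, such as an hmbB deletion, seems to need milder oxygen restriction. For class inoculum, harvest three-day cultures in sterile 0.05% Tween and adjust to a million conidia per ml. Use agar plugs throughout if any mutant barely sporulates.

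3. In week 1, each pair spreads 100 µl on three plates per strain. Tape two and wrap them in foil. Refrigerate the third after three days.

4. In week 2, vortex three cores from each refrigerated plate in 1 ml Tween solution and count conidia.

5. In weeks 3 and 4, count cleistothecia per unit area on a sealed plate. Roll ten clean on agar, crush in 1 ml and count the red ascospores.

6. Repeat in weeks 5 to 7, leaving week 8 for analysis.

Harvest wet to limit airborne spores, cover asthma and immunosuppression in your risk assessment, and autoclave waste.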